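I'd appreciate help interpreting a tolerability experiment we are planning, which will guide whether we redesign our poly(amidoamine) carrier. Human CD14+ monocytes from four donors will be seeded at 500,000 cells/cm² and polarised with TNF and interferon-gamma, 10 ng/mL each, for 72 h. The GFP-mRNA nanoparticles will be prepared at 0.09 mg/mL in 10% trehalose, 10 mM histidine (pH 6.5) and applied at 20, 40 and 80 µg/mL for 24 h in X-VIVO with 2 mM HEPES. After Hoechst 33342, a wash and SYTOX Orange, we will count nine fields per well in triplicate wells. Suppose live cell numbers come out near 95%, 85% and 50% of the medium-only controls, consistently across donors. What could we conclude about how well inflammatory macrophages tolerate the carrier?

Start with what reaches the cells. Your stock is 90 µg/mL, so doses of 20, 40 and 80 µg/mL, on the same mass basis, make up 22%, 44% and 89% of the well volume. At the top dose, the macrophages spend 24 hours in only 11% X-VIVO, with about 9% trehalose and 9 mM histidine. The vehicle is roughly isotonic, but salts, glucose, amino acids, protein and bicarbonate all fall about ninefold. The remaining buffering will also be poor, so the pH is likely to drop under CO2. For dense, glycolytic inflammatory macrophages, that could plausibly account for the entire 50% loss, while the milder dilutions could give your smaller losses. Medium-only controls experience none of this, and donor consistency cannot separate it from carrier toxicity.

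The particles also meet a different environment at each dose. Lower salt, protein and pH can change their charge, aggregation and uptake, so even real toxicity at 80 µg/mL might not carry over to normal medium.

Then follow the cells to the count. Anything that detaches leaves in the wash before SYTOX is added, whether alive or dead. With calcium and magnesium heavily diluted, detachment could contribute substantially at the top dose, so you are measuring live cells that stayed attached.

You could conclude that the complete formulation largely preserves cell numbers at 20 µg/mL and causes only a modest loss at 40. You could not attribute the 50% loss to the carrier, or justify a redesign from it. Include particle-free trehalose/histidine at 22%, 44% and 89%, and count live and dead cells in the removed medium and wash. Better still, concentrate the particles to about 0.8 mg/mL, check their size, and hold vehicle at 10% in every well. A loss that persists against that matched control would implicate the nanoparticles.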